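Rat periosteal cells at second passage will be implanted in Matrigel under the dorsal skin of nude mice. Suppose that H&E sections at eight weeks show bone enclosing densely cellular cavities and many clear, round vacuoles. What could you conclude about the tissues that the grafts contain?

Model answer: The vacuoles and cavities would be named on appearance alone. Wherever several things share an outline, the expected one gets overcounted. In virus-infected bacterial cultures, for example, loose clumps can be scored as biofilm even in mutants unable to build one.

Here, extracted fat leaves holes, but so, probably, does residual Matrigel. Reporting fatty marrow could credit the graft with a tissue that it lacks.

I would report bone with vacuolar spaces of undetermined identity. Calling them adipocytes requires perilipin-positive rims, supported by Oil Red O on frozen sections, with known fat as a control. The cavities might hold inflammatory cells, so I would seek blood precursors, megakaryocytes and sinusoids before writing "marrow-like".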